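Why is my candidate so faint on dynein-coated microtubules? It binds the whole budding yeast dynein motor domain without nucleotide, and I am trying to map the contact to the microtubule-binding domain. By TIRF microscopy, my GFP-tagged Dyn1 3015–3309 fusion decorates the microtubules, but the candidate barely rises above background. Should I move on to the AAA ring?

Retest with a strong-binding construct first. Four residues can switch stalk helix alignment, and yours behaves as the weak 89:82 register, which can partly hide an interaction even on well-decorated microtubules.

Graft Dyn1 3097–3220 directly into seryl-tRNA synthetase's coiled coil, between 23 outgoing and 29 returning helix residues. Expect roughly ninefold tighter microtubule binding, but check this imprecise figure by titration. If your candidate needs the stalk, use 3019–3309 (85:82), disulfide-linked through K3077C/A3250C, in non-reducing buffers. Then compare recruitment at equal amounts of microtubule-bound fusion.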